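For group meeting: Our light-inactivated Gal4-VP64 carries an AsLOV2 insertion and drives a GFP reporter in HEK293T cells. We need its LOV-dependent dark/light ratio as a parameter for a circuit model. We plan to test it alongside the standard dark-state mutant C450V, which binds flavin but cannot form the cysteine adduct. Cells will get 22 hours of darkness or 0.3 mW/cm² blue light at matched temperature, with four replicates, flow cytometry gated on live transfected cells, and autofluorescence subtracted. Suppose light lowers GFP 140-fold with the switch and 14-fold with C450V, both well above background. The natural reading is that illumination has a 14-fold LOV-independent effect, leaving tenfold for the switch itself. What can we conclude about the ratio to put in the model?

Dividing 140 by 14 gives the LOV-dependent ratio only if both constructs suffer the same nonspecific effect and the mutant's LOV domain does not respond to light.

Matched temperature addresses heating, live gating removes dead cells, and signals well above background rule out a subtraction artifact. The light dose is about 24 J/cm², delivered slowly. Some GFP bleaching or medium photochemistry is possible, but a 14-fold effect would require losing 93% of the signal in living cells, which is a lot to attribute to such dim light.

The mutant's inertness is less secure. C450V cannot form the adduct, but its flavin still absorbs. The illumination supplies about 7 × 10¹⁴ photons/cm² per second, and flavin's absorption cross-section is about 5 × 10⁻¹⁷ cm². Each flavin is therefore excited roughly every 30 seconds, or some 2,500 times in 22 hours.

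Without the cysteine, excited flavin can still be photoreduced to the neutral semiquinone. This protonates N5, as adduct formation does, and can trigger the same conformational change. Even a 1% yield would convert a molecule in about an hour, so a substantial signaling population could accumulate if reoxidation is slow. Flavin-sensitized damage to the protein could also contribute, and would itself depend on the LOV domain.

The 14-fold response may thus be largely LOV-dependent, in which case dividing by it removes real switching, although results on whether C450V retains much switching differ between labs. If nonspecific light effects reduce GFP by a shared factor between 1 and 14, the LOV-dependent ratio lies between 140 and 10. The dim illumination favors the upper part of that range, but these two constructs cannot locate it.

Tenfold should therefore not be entered as the measured parameter. Run Gal4-VP64 without the LOV insertion under identical conditions, and use 140 divided by that construct's dark/light ratio.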